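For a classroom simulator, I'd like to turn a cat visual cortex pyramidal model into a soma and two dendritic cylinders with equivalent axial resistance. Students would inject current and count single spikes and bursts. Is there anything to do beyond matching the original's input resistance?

Neocortical pyramidal models can lose bursting when their dendrites are too short or too long, and your merging shortens them. Input resistance won't reveal that, so compare every firing mode with the original. If one disappears, try a remedy from Purkinje modeling: put a long, thin active section after the soma. Vary its length both ways at your resistivity, with distal densities and potassium accumulation fixed. Then vary any accumulation without it, dropping the section if that suffices. Failing both, tune them together or keep more cylinders. Give students only a version that retains every mode.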